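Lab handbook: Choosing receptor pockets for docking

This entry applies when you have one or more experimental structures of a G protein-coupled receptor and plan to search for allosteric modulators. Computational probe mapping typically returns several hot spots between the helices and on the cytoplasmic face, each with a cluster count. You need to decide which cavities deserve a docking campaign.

The customary filter demands 16 FTMap clusters, but it comes from soluble proteins. GPCR allosteric pockets can bind potent ligands with about half that many, so select by rank.

1. Trim to the seven-helix domain and complete the side chains, because extra domains and false cavities attract probes.
2. Run FTMap and FTSite on every structure, since counts shift with conformation.
3. Keep pockets ranked in either program's top three in any structure (FTMap numbers these 0 to 2). Each program catches sites the other misses.
4. Before rejecting a cavity, sum its hot spots centered within about 5 Å of each other and rerank, because its clusters may be split. Support for this step is anecdotal.
5. Overlay bound ligands and lipids to flag orthosteric and lipid sites, which often lead the ranking.
6. Test receptors with known modulators, looking for a hot spot within 5 Å of the removed ligand. Widen the rank limit if you miss them.

The survivors are only candidates, and neither program is reliable on membrane-facing surfaces.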